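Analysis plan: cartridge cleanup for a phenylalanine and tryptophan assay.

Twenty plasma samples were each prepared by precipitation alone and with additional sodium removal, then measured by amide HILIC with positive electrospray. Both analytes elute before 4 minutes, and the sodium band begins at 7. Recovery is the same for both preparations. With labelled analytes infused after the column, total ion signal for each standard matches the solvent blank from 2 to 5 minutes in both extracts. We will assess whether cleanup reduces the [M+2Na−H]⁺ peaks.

We will use a direct paired comparison and interpret smaller adduct peaks as reduced adduct formation.

That reading can fail when an analyte elutes in or behind the sodium band. Sodium suppresses ionization there, so removing it may restore enough efficiency to enlarge an adduct peak even as the adduct's share falls. Polar, late-eluting amino acids are the usual concern.

Our two analytes leave the column well before sodium, and their infusion signals already match the blank. There is no suppression for cleanup to relieve. With recovery also equal, a change in adduct area reflects a change in adduct fraction.

For each sample and analyte, we will divide the absolute [M+2Na−H]⁺ area after cleanup by the precipitated-only area. We will average the logarithms of these ratios, calculate a 95% confidence interval and transform back. An interval entirely below one will count as a reduction, which is the direction we expect. Protonated ions will be tabulated separately, and the routine extraction blank will accompany the batch. No further suppression experiments are needed.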